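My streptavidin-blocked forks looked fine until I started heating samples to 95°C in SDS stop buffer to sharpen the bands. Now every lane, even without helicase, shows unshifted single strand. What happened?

The heating almost certainly did it. At 95°C the fork melts, and in SDS the streptavidin tetramer comes apart and releases the biotin. Your labelled strand therefore runs as free, unshifted single strand whether or not helicase was present. Your substrate stock is probably fine, but the heated samples cannot be rescued, because the information about which forks were unwound is gone.

Go back to stopping without heat. Final concentrations of about 20 mM EDTA and 0.2 to 0.5% SDS, with glycerol or Ficoll for loading, work well at room temperature, where biotin-bound streptavidin generally survives SDS. Avoid formamide and urea. To confirm, split a no-helicase sample and heat only half. The unheated half should show the shifted fork again. If it does not, compare it with fork in plain loading buffer, and remake the stop buffer or reanneal the substrate according to which one fails.

For sharper bands, load a small volume into well-rinsed wells on a pre-run 6 to 10% native polyacrylamide gel, and keep it cool at around 10 V/cm. If the smear comes from helicase clinging to DNA, try 0.1% SDS in the gel and running buffer. Keep potassium low in the loaded sample, since it precipitates SDS. A ladder of shifted bands usually means several forks are sharing one tetramer, which you can reduce by adding the DNA to a large excess of streptavidin. Free biotin added after that binding step fills the spare sites and prevents rebinding.

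If you only need the fraction unwound, proteinase K for 15 to 20 minutes at 37°C clears helicase well. Streptavidin resists digestion and may be only partly cleaved, so check the pattern on a control first, and use undigested samples whenever the shift itself is your readout.

Keep one heated lane on each gel as your free single-strand marker. For the shifted single-strand marker, mix streptavidin with the labelled biotinylated oligo alone and leave it unheated.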